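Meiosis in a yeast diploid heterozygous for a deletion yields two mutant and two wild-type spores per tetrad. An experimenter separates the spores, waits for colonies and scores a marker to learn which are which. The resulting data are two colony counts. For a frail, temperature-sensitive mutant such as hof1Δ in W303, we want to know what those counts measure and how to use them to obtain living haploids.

Most people would begin with YPD at 25°C, assuming that survival depends on temperature alone. Instead, let a mutant spore form a colony with probability p(M, T), where M is medium and T is temperature, and let w(M, T) be the wild-type probability.

From N tetrads we expect 2Np mutant and 2Nw wild-type colonies. Their ratio is therefore approximately

R = p(M, T) / w(M, T).

Equal survival gives R near one. A zero describes only the chosen pair of conditions, so it cannot prove essentiality, and increasing N cannot help if p is zero.

For W303 hof1Δ at 25°C, p is essentially zero on YPD, whereas most spores grow on synthetic glucose medium. Hence M is the variable to change. Dissect onto fully supplemented, nonselective synthetic plates at 25°C, and propagate the segregants under those conditions, because rich medium remains harmful after germination.

This behaviour is not established for other mutants. For those, divide one sporulation between both media at 25°C and a lower temperature, calculate R for each combination, and use the one with the best recovery.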